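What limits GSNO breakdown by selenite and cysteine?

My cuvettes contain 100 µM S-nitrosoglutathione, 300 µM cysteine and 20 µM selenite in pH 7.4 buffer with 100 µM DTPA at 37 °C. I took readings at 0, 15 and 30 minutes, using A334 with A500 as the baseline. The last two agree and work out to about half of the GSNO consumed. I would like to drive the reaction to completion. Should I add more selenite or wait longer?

It probably reached completion before your second reading. In mixtures like yours, GSNO lasts around five minutes. Broad absorbance from secondary products then develops and settles by roughly a quarter of an hour. Colloidal selenium might be responsible, although that is unconfirmed. The A500 baseline leaves part of this signal behind, enough to mimic half your GSNO. Waiting will not help, and extra selenite may make things look worse.

Here is how to find out.

First, fill in the missing minutes. Take a spectrum of GSNO by itself, introduce selenite followed by cysteine, and rescan at 30-second intervals for half an hour.

Next comes the decisive part. Graph A = A334 − A500 and find where it bottoms out. The fraction consumed is (A_start − A_min)/A_start, which you should quote with its time in place of your current figure. Any later climb makes this a floor on the true value, as the two processes can overlap. See whether the GSNO peak at 334 nm is gone, and whether uncorrected absorbance near 480 nm rises as products accumulate.

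For rates, fit A(t) = c + a·exp(−bt) to the downward stretch only. Compare doses through b or the half-time, ln(2)/b, because extent saturates. Include 0.5–3 µM selenite, which works more slowly but can remove most or all of the GSNO with a clearer readout.

Then back this up. Omit GSNO from one cuvette to see the products, without assuming that this blank is subtractable, since GSNO may affect their formation. Omit selenite from another, where loss should be slight. Use a Griess assay to confirm release, remembering that even full decomposition may return only about 70% as nitrite. Finally, test turnover with fresh GSNO and 1 mM cysteine, as slowing can reflect thiol depletion.

Mixtures with little cysteine or a slower thiol really can remain incomplete, so check the spectra again if you change either.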